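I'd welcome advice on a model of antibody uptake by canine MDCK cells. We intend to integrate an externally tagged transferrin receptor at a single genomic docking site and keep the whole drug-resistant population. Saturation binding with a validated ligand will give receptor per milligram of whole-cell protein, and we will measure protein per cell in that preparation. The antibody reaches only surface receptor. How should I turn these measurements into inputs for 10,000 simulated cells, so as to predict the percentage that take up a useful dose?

Your percentage depends on how receptor is shared among cells, so add a single-cell stain before running the model. In HEK293 cells, GPR18 pools made by Flp-In targeted integration range widely in expression and include cells with nothing detectable. Some other receptors come out uniform with Flp-In, and your MDCK pool could go either way. If it resembles the GPR18 pools, identical simulated cells would credit empty cells with uptake and underestimate the most heavily loaded ones.

1. Stain the external tag on chilled, live cells. The cold limits internalisation, so you measure the surface receptor your antibody can reach. Treat untransfected parental MDCK cells identically to set the detection threshold.

2. Run both through a flow cytometer and plot intensity per cell, keeping the dim cells in the data.

3. Read the shape. One tight positive peak justifies giving every cell the average. If everything lies near the parental signal, improve detection before interpreting it. If the plot is broad or includes negatives, first try building the model from those intensities.

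4. Calculate mean receptors per cell as M = 0.602 × Bmax × P. Bmax is binding capacity in fmol/mg protein, and P is picograms of protein per cell in the same preparation. Measure binding on chilled intact cells and subtract parental binding, so that M describes the introduced surface receptor.

5. Subtract background from each intensity and replace negative values with zero. Draw 10,000 values with replacement, then multiply each by M divided by the mean of the draw.

6. Simulate uptake for each cell and count those reaching your dose.

Should you need a forecast before staining is possible, hold M fixed and give a fraction f of cells no receptor. Give the others a lognormal distribution with mean M/(1 − f). Try f of 0, 0.25 and 0.5, with coefficients of variation from 0.35 to 1.5 among expressers, purely as stress tests. Proceed if your conclusion survives them all, and wait for the stain if it changes.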